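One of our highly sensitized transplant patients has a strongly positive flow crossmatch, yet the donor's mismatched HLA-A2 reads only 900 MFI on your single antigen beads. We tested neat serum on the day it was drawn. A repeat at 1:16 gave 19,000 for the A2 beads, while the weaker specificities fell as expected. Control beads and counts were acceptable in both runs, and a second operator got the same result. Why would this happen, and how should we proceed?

This is almost certainly complement interference, often called the prozone effect, masking a strong anti-A2 antibody. Densely bound IgG activates complement on the bead, and deposited C4 and C3 fragments block the detection antibody. Fresh serum has fully active complement, and dilution removes the interference while leaving plenty of antibody. Control beads do not reveal it.

Treat this as a strong donor-specific antibody consistent with the crossmatch, and tell the transplant team now, since proceeding carries a high risk of hyperacute or early antibody-mediated rejection. I would then do the following.

1. Retest with EDTA-treated serum, which prevents complement activation. Use your validated protocol, or start at about 10 mM final for 10 minutes at room temperature, with untreated serum alongside. Recovery of the neat A2 signal confirms the cause. Heating at 56°C for 30 minutes is an alternative.
2. If the signal stays suppressed, try DTT at 5 mM for 30 minutes at 37°C. Recovery with DTT but not EDTA suggests competing IgM. If neither works, rely on dilution.
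3. Titrate treated serum at 1:16, 1:64, 1:256 and 1:1,024, continuing if necessary. An MFI of 19,000 may be near saturation, so titer is the better guide to strength and to any response to desensitization.
4. Review the whole class I and II profile for other masked antibodies, particularly other donor mismatches and antigens sharing epitopes with A2, such as A68, A69, B57 and B58.
5. Amend any report based on the 900 MFI, list A2 as unacceptable, and update the calculated PRA and virtual crossmatches. Another donor or paired exchange, where applicable, is usually preferable to desensitizing against an antibody this strong.

For future testing, validate EDTA pretreatment for all sera, and add a dilution for highly sensitized patients or unexplained crossmatches. Retest this patient's archived samples too, because earlier low values, or an apparent fall in anti-A2, may have been the same artifact.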